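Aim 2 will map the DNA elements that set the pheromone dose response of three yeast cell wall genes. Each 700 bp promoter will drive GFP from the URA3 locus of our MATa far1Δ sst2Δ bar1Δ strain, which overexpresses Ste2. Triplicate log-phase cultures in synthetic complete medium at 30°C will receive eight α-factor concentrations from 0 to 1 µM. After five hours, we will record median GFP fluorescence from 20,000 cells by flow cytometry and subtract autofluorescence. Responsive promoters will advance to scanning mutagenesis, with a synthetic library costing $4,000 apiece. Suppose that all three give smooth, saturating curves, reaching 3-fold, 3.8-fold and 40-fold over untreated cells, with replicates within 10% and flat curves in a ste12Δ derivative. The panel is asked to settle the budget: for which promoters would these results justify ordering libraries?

Your cytometer reports total GFP per event, so I need to ask whether a cell could get brighter without its promoter being specifically induced. Noise is no explanation with replicates within 10%, and the ste12Δ result argues against an effect of the peptide or its solvent unrelated to signalling.

Ordinarily I would worry about arrest, since a cell that grows without dividing accumulates stable GFP. Deleting FAR1 removes the normal G1 arrest, but it leaves the rest of the response running. Your cells have extra receptor, cannot degrade α-factor with Bar1 and cannot damp the signal with Sst2. They face five hours of intense signalling, which can still alter their shape, enlarge them, slow their division and make them stick together. Larger cells or unseparated pairs carry more GFP through the laser even if the promoter's regulation is unchanged.

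Would your controls expose that? Such changes would rise with dose, saturate and reproduce well. They would also largely vanish without Ste12, which sustains the mating programme as a whole, and subtracting autofluorescence does not correct for extra GFP in a bigger event. This could plausibly contribute a severalfold rise, but hardly 40-fold. The 3-fold and 3.8-fold responses may be real, but they are small and similar enough that a shared background effect remains a serious risk, and you could spend $8,000 seeking response elements that are not there.

I would approve $4,000 for the 40-fold promoter now, with high confidence, and hold the other two as unresolved. Reanalyse their existing files for singlets, normalizing fluorescence to scatter as a rough measure of size, and run a constitutive promoter driving GFP through the same dose series in the same strain. Release the money for either only if its corrected response clearly exceeds that control's.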